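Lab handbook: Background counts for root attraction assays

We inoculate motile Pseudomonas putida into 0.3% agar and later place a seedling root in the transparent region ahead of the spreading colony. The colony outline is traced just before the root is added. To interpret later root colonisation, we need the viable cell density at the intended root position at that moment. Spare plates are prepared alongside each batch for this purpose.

Measure this density directly, because thin agar can hide many cells and swimmers may precede the visible front. With Bradyrhizobium, expect around 10⁷ CFU/ml at 4 mm out and 10⁸ between colonies. Extrapolating a steep decline from an assumed visibility threshold can undershoot the outer count 100-fold. Those figures rest on one strain, so P. putida needs its own profile.

1. Pilot a transect out to the detection limit, because one position cannot reveal the population's reach.
2. Sample inward through the root position, edge and centre to limit carryover. Use an uninoculated plate as the blank, since transparent agar may be occupied.
3. Release the cells by mixing 100 µl of agar with 900 µl of diluent, vortexing for 30 seconds, shaking for 10 minutes and vortexing again.
4. Spot triplicate 20 µl drops at 10⁻² to 10⁻⁶, or to 10⁻⁸ for turbid samples, so that high densities remain countable.
5. Once colonies appear, calculate CFU/ml as colonies/(0.02 × total dilution), including the initial tenfold step.
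6. Check surprisingly high counts by microscopy of tagged cells before blaming contamination.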